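Prepared materials can go on changing while they wait, even in the cold. Dendrotoxin, a reagent for blocking certain potassium channels, may weaken within weeks in the freezer. The evidence is thin and the cause unknown, but an experimenter using tired stock could decide that the channels hardly matter. An effect of storage would pass for biology.

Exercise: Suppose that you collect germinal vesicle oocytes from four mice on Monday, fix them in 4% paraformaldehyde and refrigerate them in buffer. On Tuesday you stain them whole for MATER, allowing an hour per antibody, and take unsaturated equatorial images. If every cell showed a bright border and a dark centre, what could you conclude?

Solution: The cells sit between preparation and use, so Tuesday's specimen need not represent Monday's. They resemble the stored reagent, and the dark centre resembles the missing drug effect. Only the pattern is shared, for here incompletely fixed protein probably relocates. Calling MATER cortical would be unsafe, and agreement among cells is no help when all have waited equally.

An overnight hold before staining can by itself give lattice proteins a spurious cortical ring, just as a long primary incubation can. Repeat the work entirely on Monday, moving straight from fixation, permeabilisation and washes to one hour in primary at room temperature. Because experience is mixed across laboratories, keep a Tuesday group too. Divide cortical by interior intensity, omitting the nucleus. A value near one on Monday that climbs by Tuesday would identify the artefact.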